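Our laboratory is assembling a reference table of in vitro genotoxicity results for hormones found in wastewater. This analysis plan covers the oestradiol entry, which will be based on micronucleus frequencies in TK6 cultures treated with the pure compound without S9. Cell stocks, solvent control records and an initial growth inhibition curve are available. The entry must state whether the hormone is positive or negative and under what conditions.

The deciding feature of the design is a 48-hour treatment followed by 23 hours of recovery. Oestradiol removed after a single day can leave micronuclei at baseline even when growth is strongly inhibited, and further culture without it does not compensate.

We will therefore treat parallel sets for 4, 23 and 48 hours, each with matching controls. All will then be washed and spend 23 hours in 4.5 µg/mL cytochalasin B. Recorded dilutions will hold density below one million cells/mL.

For the two longer treatments, a narrow concentration series will initially reach about 75 µM. Each set's ceiling will be adjusted until treated cells complete roughly half the control doublings, calculated as dilution-corrected log2(final count/initial count) in flasks without cytochalasin B.

The entry will read positive, with exposure time, if any set shows a reproducible, significant, concentration-dependent increase beyond historical limits at acceptable toxicity. It will read negative only if all three are valid and negative. A footnote will explain that the 48-hour duration is nonstandard and rests on sparse evidence.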